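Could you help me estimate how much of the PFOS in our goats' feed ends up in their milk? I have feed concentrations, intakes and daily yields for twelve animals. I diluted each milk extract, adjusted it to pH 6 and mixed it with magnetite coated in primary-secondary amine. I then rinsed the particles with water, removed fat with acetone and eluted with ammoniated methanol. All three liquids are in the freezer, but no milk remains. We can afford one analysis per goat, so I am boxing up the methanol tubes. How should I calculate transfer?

Send the acetone tubes instead. Your sequence suits a weak anion-exchange cartridge, which holds PFOS through an organic wash. On these particles, plain acetone can release most long-chain PFAS in 30 seconds without base. The methanol probably holds only the remainder and would make transfer look falsely low.

1. Keep every fraction. The evidence comes from one laboratory's particles, and the split across successive liquids is inferred.
2. Run blanks and spiked shop-bought goat milk through your exact sequence. Add labelled standards to each fraction after collection, since earlier addition hides losses.
3. Calculate each fraction's recovery as 100 × (amount found − unspiked amount) / amount added, allowing for aliquots.
4. Once the controls confirm the choice, ship the acetone in polypropylene without PTFE liners or other fluoropolymers. Warn the analyst that it probably contains fat.
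5. Calculate percentage transfer as 100 × (milk concentration × daily yield) / (feed concentration × daily intake), assuming steady exposure.

If your samples received no labelled standards before extraction, report that losses are uncorrected and give the control recovery alongside.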